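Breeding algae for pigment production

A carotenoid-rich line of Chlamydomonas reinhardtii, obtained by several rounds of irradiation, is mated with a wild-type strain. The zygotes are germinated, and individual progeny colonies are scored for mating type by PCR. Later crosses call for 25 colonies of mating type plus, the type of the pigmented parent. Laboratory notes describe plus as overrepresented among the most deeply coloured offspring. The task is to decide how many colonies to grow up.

Repeated irradiation is the detail that matters. It can leave rearrangements and harmful mutations that kill some meiotic products, so even randomly chosen survivors need not be half plus. Overrepresentation among coloured offspring may merely be enrichment over a low baseline. Type 50–100 colonies from this mating, regardless of colour or size, to measure the overall plus fraction, p. Expect to need 25/p colonies. For about 95% assurance, grow the smallest n satisfying np − 1.645√(np(1−p)) ≥ 24.5. If p were a quarter, the customary 50 colonies would supply only half your target.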